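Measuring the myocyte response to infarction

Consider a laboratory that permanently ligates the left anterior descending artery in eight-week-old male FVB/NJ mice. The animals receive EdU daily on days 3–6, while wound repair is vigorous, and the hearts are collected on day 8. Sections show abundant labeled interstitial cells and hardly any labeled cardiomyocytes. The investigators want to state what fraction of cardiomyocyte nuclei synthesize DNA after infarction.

This schedule precedes the main response. EdU marks only cells replicating shortly after each dose, and cardiomyocyte DNA synthesis in this model peaks around days 12–15. First-week labeling captures roughly a tenth as much, or less. Inject 200 µg intraperitoneally daily on days 12–15 and harvest on day 17. For each zone, calculate 100 × labeled cardiomyocyte nuclei / all cardiomyocyte nuclei. Expect only about 0.5% in the border and 2% among survivors within the infarct, so count thousands. The timing rests on limited evidence; staggered four-day windows across three weeks can confirm it.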